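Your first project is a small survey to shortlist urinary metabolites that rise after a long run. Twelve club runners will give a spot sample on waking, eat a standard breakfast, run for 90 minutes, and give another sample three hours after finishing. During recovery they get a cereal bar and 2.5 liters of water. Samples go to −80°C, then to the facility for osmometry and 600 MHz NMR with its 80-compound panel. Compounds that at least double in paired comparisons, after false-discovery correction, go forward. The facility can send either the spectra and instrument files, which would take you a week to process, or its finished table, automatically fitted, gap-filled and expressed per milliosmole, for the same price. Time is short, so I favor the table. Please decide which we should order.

The table is tempting, since automated fitting is usually adequate for spotting twofold changes, and pairing removes much of the variation between runners. Breakfast and time of day could contribute to a rise, but neither delivery format fixes that. Storage at −80°C is no concern.

What gives me pause is the water. Waking urine is usually concentrated, whereas 2.5 liters in three hours may well exceed sweat losses and leave the second sample very dilute. Dividing by osmolality largely corrects this for compounds that are actually measured. But NMR is fairly insensitive, so weaker signals may drop below detection, mainly after the run. Gap filling then turns those absences into numbers, and we haven't been told how.

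Suppose the facility inserts a fixed small concentration before normalizing, and assume osmolality falls from 800 to 200 mOsm/kg. A compound undetected in both samples gets the same filled value twice, and then appears to rise fourfold. One that was barely detectable on waking could also appear to double. Because everyone follows the same drinking schedule, the error could repeat across runners and pass false-discovery correction. It would look just like the result we are selecting for.

That may not happen, since the runners could stay concentrated or the filling could be more sensible. But the finished table, as described, would not let me tell measured values from supplied ones. The spectra would, and a week is cheap compared with following up a false shortlist.

I'm fairly confident we should order the spectra and instrument files. I'll treat undetected signals as upper limits, and advance a compound only when its doubling rests on a quantifiable peak after the run.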